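Can a reaction step happen and leave no signal? An enzyme holding a fluorescent ATP analog may brighten it by changing shape, then promptly cleave it and release the product, which dims again. The gain and loss overlap, probably explaining why some steps seem absent. Any measurement that adds contributions of opposite sign can read near zero while much is happening.

**Exercise**

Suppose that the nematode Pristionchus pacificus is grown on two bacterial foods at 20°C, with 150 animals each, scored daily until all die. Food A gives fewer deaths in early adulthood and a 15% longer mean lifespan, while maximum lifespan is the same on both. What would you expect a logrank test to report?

**Solution**

Logrank is also a sum with signs: it totals observed minus expected deaths over time. Food A's early shortage of deaths corresponds to the brightening. If its survivors then die faster, they supply the dimming, and even equal late mortality adds noise. The test may therefore be nonsignificant, and the foods wrongly declared equivalent.

This happens in C. elegans at 25°C, where diet mostly changes early-adult mortality and logrank can miss differences of this size. For real Pristionchus cultures, the timing needs checking. Fortunately, deaths, unlike the overlapping light signals, are already separated in time.

In a pilot, plot daily mortality, −ln(1 − deaths/number at risk), on a log scale against age. If an early gap closes, commit to the generalized Wilcoxon test, which emphasises early deaths, for new trials. Parallel lines or a late gap favour logrank. Present both tests, and take limits on the effect from the confidence interval for the mean lifespan difference, never from the logrank p-value.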